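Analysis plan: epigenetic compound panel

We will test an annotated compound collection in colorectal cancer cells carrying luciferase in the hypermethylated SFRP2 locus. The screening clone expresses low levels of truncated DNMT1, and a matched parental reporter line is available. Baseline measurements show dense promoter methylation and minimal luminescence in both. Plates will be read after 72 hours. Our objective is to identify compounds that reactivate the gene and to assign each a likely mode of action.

Luminescence alone will not determine mode of action. Despite its methylation, this clone may be primed, allowing EZH2, EED or class I HDAC inhibitors to induce roughly tenfold or more without demethylation.

1. We will first calibrate both lines with single-agent dose series of decitabine, tazemetostat (including 1 µM) and mocetinostat (including 300 nM), because evidence for priming is limited to one allele and background.
2. Fold induction will equal treated signal divided by vehicle signal within each line. We expect much weaker parental responses.
3. Every hit will undergo promoter bisulfite sequencing. Only hits that lower methylation relative to vehicle will be called hypomethylating.
4. Hits that leave methylation unchanged will provisionally be classed as chromatin-mediated. We will check them by qPCR of several methylated genes and promoter ChIP, expecting H3K27me3 loss after EZH2 inhibition and H3K27ac gain after HDAC inhibition, both stronger in the screening clone.

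Poor repressor recruitment by truncated DNMT1 will be presented as a hypothesis, testable by restoring the full-length protein.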